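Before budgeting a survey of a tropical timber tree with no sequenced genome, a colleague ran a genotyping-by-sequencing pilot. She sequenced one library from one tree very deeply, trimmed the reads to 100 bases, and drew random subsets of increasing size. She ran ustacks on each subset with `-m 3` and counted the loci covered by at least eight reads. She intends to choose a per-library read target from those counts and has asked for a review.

Plot the count of adequately covered loci against read number, and set the target near where the curve levels off. Her analysis supports that decision as it stands.

Deep libraries from an unsequenced species become a concern when loci from different individuals are combined. At that stage, cstacks can leave out much of what they have in common while appearing to run normally. One would then cluster their pooled, individually labelled consensuses in ustacks at `-m 1`, apply a presence cutoff, and remove redundancy at 98% identity to stop allelic copies masking SNPs.

This pilot contains a single tree, and every count comes directly from an independent ustacks run. Nothing passes through a catalogue or is aligned to a tag reference, so a second clustering round has nothing to rescue. Her `-m 3` should also stay. Her records are actual reads, and a minimum of one would let lone sequencing errors seed stacks.

She can proceed with the budget, adding the customary margin for uneven pooling and variable DNA quality.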